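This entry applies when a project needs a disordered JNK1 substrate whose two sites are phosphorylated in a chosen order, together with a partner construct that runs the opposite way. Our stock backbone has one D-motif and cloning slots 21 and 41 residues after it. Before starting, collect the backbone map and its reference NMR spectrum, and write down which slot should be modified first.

1. Put serine in the early slot and threonine in the late one, each before proline. JNK1 favours serine, while distance matters little from about 13 to 43 residues downstream.
2. Match the flanks, because they can outweigh the acceptor.
3. Leave the D-motif ahead of both slots, because upstream sites react very slowly.
4. Exchange only the acceptors for the partner construct, since respacing is unlikely to reverse the order.
5. Fit both constructs' time courses to p(t) = 1 − exp(−kt) and compare rates. Evidence is thin and other groups' results are mixed, so confirm reversal yourself.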